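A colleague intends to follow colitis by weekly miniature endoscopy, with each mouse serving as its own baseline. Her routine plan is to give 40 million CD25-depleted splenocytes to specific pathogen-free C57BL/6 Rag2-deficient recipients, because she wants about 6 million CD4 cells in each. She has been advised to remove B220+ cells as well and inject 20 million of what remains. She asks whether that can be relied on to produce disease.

Yes. The recommended preparation is known to cause colitis in these hosts, and it preserves roughly the T cell dose she wants. Her original plan would have her filming healthy bowel, even though half that inoculum causes severe disease. A CD4 pool that large is protective when B cells and residual CD25−Foxp3+ cells both accompany it, and eliminating the B cells breaks the combination. She should perform both depletions, count afterward, and deliver 20 million intravenously, with humane endpoints agreed before the first examination.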